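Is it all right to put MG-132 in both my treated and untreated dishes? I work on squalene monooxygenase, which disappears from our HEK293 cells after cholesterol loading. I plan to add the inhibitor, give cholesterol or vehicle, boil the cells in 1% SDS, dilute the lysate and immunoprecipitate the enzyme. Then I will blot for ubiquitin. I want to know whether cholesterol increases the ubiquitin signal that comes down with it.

Yes, go ahead. Proteasome inhibitors become a concern when you are looking for proteins that bind a degradation substrate in a native lysate. There, the drug can weaken a real association even as bait recovery improves, so a brief stimulus without inhibitor is the safer starting point.

You are boiling in SDS, which deliberately strips off binding partners. Your signal comes from ubiquitin covalently attached to the enzyme, so the measurement does not depend on any partner staying bound. MG-132 is appropriate because it preserves ubiquitinated molecules that would otherwise be destroyed quickly.

Give both arms the same dose for the same time. Include N-ethylmaleimide at lysis to block deubiquitinases, and dilute the SDS to about 0.1% with a buffer containing nonionic detergent before adding antibody. Run a control IgG on cholesterol-treated lysate. Blot the precipitates for ubiquitin and for the enzyme, then compare the high-molecular-weight smear relative to the enzyme recovered. A stronger normalized smear with cholesterol supports increased ubiquitination.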